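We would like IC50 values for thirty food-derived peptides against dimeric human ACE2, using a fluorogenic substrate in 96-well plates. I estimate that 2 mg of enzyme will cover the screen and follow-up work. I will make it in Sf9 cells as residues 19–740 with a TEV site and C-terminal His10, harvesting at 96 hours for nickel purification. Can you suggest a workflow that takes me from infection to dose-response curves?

Add 1 mM EDTA to the wild-type culture when you infect it. Otherwise this zinc carboxypeptidase strips its own His tag as it accumulates, and your column will recover little enzyme despite normal secretion. EDTA keeps the tag on, but expect 1 mg/L or less, so start with about four liters. The pocket mutant T371W gives around 10 mg/L without EDTA, but its obstructed pocket and slight remaining activity make it unsuitable for ranking inhibitors.

Capture the protein on EDTA-resistant nickel resin and store it in 100 µM EDTA. On each assay day, dilute it until the EDTA is 1 µM, then incubate with 10 µM zinc chloride for 30 minutes at room temperature. Skipping this leaves the enzyme short of the metal it needs.

Choose an enzyme concentration that gives linear initial rates, and hold zinc and substrate constant across wells. Run each peptide as a dilution series, with no-enzyme blanks and uninhibited controls. Subtract the blanks, normalize to the controls, and fit a four-parameter logistic curve to obtain each IC50.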